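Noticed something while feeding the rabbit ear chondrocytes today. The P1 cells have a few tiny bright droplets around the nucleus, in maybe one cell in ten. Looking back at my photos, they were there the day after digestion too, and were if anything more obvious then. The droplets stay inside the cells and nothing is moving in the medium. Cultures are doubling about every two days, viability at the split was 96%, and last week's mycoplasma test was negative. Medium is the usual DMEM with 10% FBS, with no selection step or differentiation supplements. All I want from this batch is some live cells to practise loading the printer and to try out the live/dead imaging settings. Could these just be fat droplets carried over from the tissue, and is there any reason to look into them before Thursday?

Yes, they're almost certainly fat droplets, and there's no reason to investigate before Thursday. Ear chondrocytes normally store lipid, and rabbit auricular cartilage is well known for it. Droplets that are obvious after digestion and fade with expansion fit stored fat being used up or shared between daughter cells. Your growth rate, viability and mycoplasma result all describe a healthy culture.

Feed as usual, and split if they'll pass about 80 to 90% confluence before then. The droplets won't affect printer loading or interfere meaningfully with live/dead staining. At most, you may see small dark spots within the green cytoplasm.

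For the imaging practice, about 2 µM calcein AM and 4 µM ethidium homodimer-1 for 30 minutes is a good starting point, allowing 45 to 60 minutes for thicker gels. Rinse off the medium and stain in serum-free buffer, because serum esterases raise the green background. With viability this high you'll have few red cells to set exposure on, so kill a spare well with 70% ethanol for 10 to 15 minutes and rinse it before staining. It's also worth keeping a little unprinted cell-laden gel, so you can tell whether any cell death came from mixing or from the nozzle.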